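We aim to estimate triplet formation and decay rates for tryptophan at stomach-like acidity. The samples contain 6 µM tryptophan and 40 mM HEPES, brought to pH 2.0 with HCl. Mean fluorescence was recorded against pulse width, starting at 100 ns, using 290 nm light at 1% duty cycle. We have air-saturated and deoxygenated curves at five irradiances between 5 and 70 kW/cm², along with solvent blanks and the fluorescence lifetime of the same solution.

Acidic tryptophan curves can mislead when the solution has little or no buffer. Slow, light-driven protonation changes then appear to produce a rise over 0.5–10 µs that hides the triplet. These samples already contain 40 mM HEPES, which makes proton exchange much faster than triplet decay even at this pH. The ordinary dark-state analysis therefore applies, with no new samples or protonation term.

1. Subtract the matching blank from each recording, and normalise all curves in the same way to their short-pulse signal.
2. Convert each irradiance to photon flux Φ by dividing by the photon energy. Multiply by the absorption cross-section σ at 290 nm to obtain the excitation rate.
3. Fix the fluorescence lifetime τ at the value measured for this solution. Borrowing 3 ns from neutral tryptophan would bias the intersystem crossing rate, kisc, downward.
4. Specify three dark states: the triplet, a radical relaxing in roughly 60–100 µs, and one slower component.
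5. Describe triplet formation below saturation by b = σΦ·τ·kisc. For a decay rate kt, the triplet relaxes at b + kt and has amplitude b/(b + kt).
6. Fit all irradiances simultaneously, allowing a separate kt for each oxygen condition. Start from the neutral values of 28 µs⁻¹ for kisc, 0.74 µs⁻¹ for kt in air and 0.09 µs⁻¹ without oxygen. Leave them free, since they are not independently established in acid.
7. Inspect the residuals as usual, and confirm that the triplet amplitude increases with irradiance and with oxygen removal.
8. Report kisc and both decay rates with confidence intervals. State that a protonated triplet lasting only a few tens of nanoseconds would escape detection with these pulses.

The decay in the microsecond range will be interpreted as triplet relaxation, and its fitted amplitude will be reported without adjustment.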